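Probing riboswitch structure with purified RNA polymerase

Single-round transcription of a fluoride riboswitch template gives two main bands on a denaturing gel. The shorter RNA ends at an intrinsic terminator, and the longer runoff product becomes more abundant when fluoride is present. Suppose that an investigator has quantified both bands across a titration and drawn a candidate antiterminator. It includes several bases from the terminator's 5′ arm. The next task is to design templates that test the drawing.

The telling detail is that the bases to be altered also belong to the hairpin that produces the short band. Reversing whole base pairs appears to protect that hairpin, since complementarity, GC content and the U-tract all survive. Nevertheless, reversing only four near the loop may let polymerase through, so a template designed to terminate constantly yields runoff instead. Support for that number is limited and comes from cellular reporters, so calibrate it in your own reactions.

Prepare two nested sets of templates, advancing by a single reversed pair from either boundary of the shared stretch. For each template and the wild type, prepare a companion without the aptamer or the antiterminator's upstream strand. Transcribe the complete templates with and without fluoride, and run the companions beside them. Calculate readthrough as runoff/(runoff + terminated), after correcting for background and label content.

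Accept only mutants whose companions resemble the wild-type companion, allowing for replicate error and the size of the fluoride response. The least altered of these that terminate regardless of fluoride support the antiterminator, and both sets should agree. Excess runoff from a companion identifies a damaged hairpin, which cannot test the drawing.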